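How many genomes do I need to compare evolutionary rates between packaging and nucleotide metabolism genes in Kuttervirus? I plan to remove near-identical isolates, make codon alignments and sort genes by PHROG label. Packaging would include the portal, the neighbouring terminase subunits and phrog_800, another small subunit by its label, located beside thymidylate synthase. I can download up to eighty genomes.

Best answer. Redundant isolates are the usual objection, but you are already removing them.

Before choosing a number, notice that your categories come from transferred names. Similarity can be beyond doubt while the name attached to it is false, and that kind of error recurs in each related sample, so it never averages out.

In your design, one gene is probably on the wrong side of the comparison. It would mix the two categories, and more genomes would only make the mixed estimate more precise.

That gene is phrog_800, whose September 2021 label conflicts with three things: Kuttervirus already has a small terminase, the surrounding genes handle nucleotides, and the protein matches deoxynucleoside kinase structures. Check your own profiles against pdb70, including coverage. If they agree, override the label regardless of its E-value, document the change and the release, and class the gene as a putative deoxynucleoside kinase. Then estimate the variation in a pilot set with the corrected categories, and choose your sample size from that.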